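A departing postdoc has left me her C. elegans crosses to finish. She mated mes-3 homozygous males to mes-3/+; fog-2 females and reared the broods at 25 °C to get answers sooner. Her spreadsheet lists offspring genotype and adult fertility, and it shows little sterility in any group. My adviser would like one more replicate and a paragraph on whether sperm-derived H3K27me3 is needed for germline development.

Another identical replicate won't tell me whether this design can reveal the effect. Her mothers have only half of the reported sensitization, which calls for homozygous fem-2(ts) as well as mes-3/+. I also have no grounds to think that 25 °C makes the test harsher. Zygotic rescue is a poor first explanation, since the established cross leaves most heterozygotes sterile, and her homozygotes have no functional copy anyway.

I need mes-3(bn35)/hT2-GFP; fem-2(b245ts), kept at 15 °C. I'll put L4s at 24 °C, collect their green daughters, and verify that these make no self-progeny. Fathers will come from the 15 °C stock, with non-green males giving unmarked sperm and green brothers serving as controls. Matings and broods stay at 15 °C. I'll run this beside her design three independent times, comparing adult sterility between sperm types for each offspring genotype.

If it works, I'll swap the feminizing allele and rearing temperature individually, giving all mothers the same temperature history. Neither requirement is firmly demonstrated, so I shouldn't guess which matters. My paragraph will name the mothers and temperatures and make no claim about wild-type worms.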